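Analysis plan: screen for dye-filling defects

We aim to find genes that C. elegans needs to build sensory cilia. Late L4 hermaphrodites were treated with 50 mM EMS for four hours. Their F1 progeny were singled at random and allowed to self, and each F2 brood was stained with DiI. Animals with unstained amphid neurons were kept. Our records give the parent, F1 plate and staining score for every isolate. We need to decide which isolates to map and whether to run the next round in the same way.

We will use the standard analysis and keep late L4 parents for the next round.

Parental age would be a concern if we were picking dominant mutants by their F1 phenotype. An EMS lesion may take several divisions to become a mutation, so late treatment can yield an F1 that looks mutant but lacks the change in its germline. Such screens are better started from L2 larvae. Here, the F1s were chosen at random and staining was scored in the F2. Any induced allele seen there has already passed through an F1 germline.

The analysis will therefore proceed as follows.

1. We will restain the progeny of each isolate and retain lines with a reproducible defect.
2. We will count one isolate per F1 plate and flag those sharing a treated parent as possible duplicates.
3. We will backcross each line, expecting about a quarter of a heterozygote's self progeny to be defective if the allele is recessive and fully penetrant.
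4. We will sort recessive alleles into complementation groups and map a representative of each.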